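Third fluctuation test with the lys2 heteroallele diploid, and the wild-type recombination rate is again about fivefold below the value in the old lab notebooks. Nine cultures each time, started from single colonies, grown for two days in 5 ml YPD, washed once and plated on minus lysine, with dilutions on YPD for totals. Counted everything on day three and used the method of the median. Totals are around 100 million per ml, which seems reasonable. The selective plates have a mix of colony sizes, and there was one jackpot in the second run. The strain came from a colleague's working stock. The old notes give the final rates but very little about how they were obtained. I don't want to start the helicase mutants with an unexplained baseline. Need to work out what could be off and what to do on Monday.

My best bet is a difference in calculation, since three runs agree and the median is barely affected by one jackpot. Fivefold is exactly the error from dividing events per ml by cells per 5 ml culture, so I'll check volumes, dilutions and the fraction plated first. The old "rates" could also be median frequencies, which can easily be five times the rate. Recalculating my counts both ways will test that before I grow anything.

Next is counting too early. The mixed sizes suggest that more Lys+ colonies may appear after day three. I'll reincubate any remaining plates, recount through day five and restreak some small colonies without lysine, remembering that very late ones may have arisen on the plate.

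Third is the working stock, which could be a different isolate or allele pair. On Monday I'll streak the original freezer stock beside it, check markers and confirm that both are nonmaters. Once colonies are up, I'll run twelve cultures of each, plating amounts that give 50 to 200 colonies and counting on days three and five. I'll also ask the notebook's author for raw counts.

If only the archived strain matches, I'll switch to it. If both give my current rate, I'll adopt that baseline with its confidence interval and start the helicase mutants, with wild type alongside in every run.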